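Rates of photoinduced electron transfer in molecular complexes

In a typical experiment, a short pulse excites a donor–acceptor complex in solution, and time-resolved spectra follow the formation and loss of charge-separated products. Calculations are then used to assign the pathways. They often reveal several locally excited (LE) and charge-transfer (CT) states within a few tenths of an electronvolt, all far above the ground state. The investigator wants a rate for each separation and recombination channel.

Obtain all couplings from one multistate fragment charge difference calculation that includes the ground state. Its distance from the other states offers no protection, as the two-state expression suggests:

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Here Δq is the donor-minus-acceptor charge matrix. Mixing with other states can contaminate Δq₁₂, and the gap ΔE magnifies the error. Recombination couplings can be 30 to 100 times too high, which means three to four orders of magnitude in rate. Separation couplings tend to stay within a factor of three in either direction. High CT purity does not identify the safe cases.

1. Calculate the excited states using an optimally tuned range-separated functional.
2. Assemble Δq over the ground state and every low-lying LE and CT state, bright states included.
3. Diagonalize this matrix. Assign eigenvectors with eigenvalues near 0 to a neutral block and those near ±2 to CT blocks.
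4. Express the adiabatic Hamiltonian in this basis, then rediagonalize each block. The elements joining different blocks are the couplings.
5. Repeat with higher states until the couplings, especially those for recombination, stop changing.
6. Determine driving forces at relaxed geometries with state-specific solvation, since linear-response solvation can leave CT energies several tenths of an electronvolt higher.
7. Evaluate Marcus–Levich–Jortner rates for all channels and combine them with internal conversion in a kinetic model.

These rates assume weak coupling and localized states. The two-state formula should remain adequate where neither state mixes appreciably with others.

The evidence is limited and differs between laboratories, so never apply the sizes above as correction factors. Check your own system by recomputing any two-state recombination coupling of tens to hundreds of meV and comparing overall rates with experiment. Agreement gives only indirect support, because inverted-region rates also depend sharply on driving force and reorganization energy.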